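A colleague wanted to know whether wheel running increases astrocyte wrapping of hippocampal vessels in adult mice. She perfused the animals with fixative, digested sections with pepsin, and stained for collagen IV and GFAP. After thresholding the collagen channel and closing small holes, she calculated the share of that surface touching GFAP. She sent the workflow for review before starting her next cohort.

The workflow assumes that collagen IV reveals vessels regardless of their wrapping. In perfusion-fixed adult rats, even healthy ones, the segments richest in GFAP often stain poorly for collagen IV despite pepsin. Dropping them lowers measured coverage and could conceal an increase. Closing holes cannot restore long stretches. The evidence is qualitative and comes from rats, so she should test her mice.

In pilot animals from both groups, she should add an independent vessel label and confirm that it runs through GFAP-dense stretches. A cold-perfused fluorescent dextran–acrylamide cast is a reasonable candidate. Limited mouse evidence suggests that it fills nearly all vessels and preserves GFAP, whereas tomato lectin may miss over a third of vessel area and fluorescent gelatin can reduce GFAP-positive area. Conventionally fixed controls will show whether her GFAP staining is preserved.

For each mouse, she should divide the independently labeled surface within a fixed distance of GFAP by the total labeled surface. Repeating this on collagen-positive segments alone will estimate the bias in her original workflow.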